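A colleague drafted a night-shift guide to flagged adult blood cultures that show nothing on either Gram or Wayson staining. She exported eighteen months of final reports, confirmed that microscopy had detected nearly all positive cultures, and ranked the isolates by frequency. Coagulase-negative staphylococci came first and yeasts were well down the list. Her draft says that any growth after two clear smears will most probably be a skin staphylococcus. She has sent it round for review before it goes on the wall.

The ranking describes all positive bottles, but the guide concerns only those that escaped two stains. Staphylococci are rarely overlooked, and Wayson recovers most Gram-negative bacteria missed initially. It recovers only a minority of missed yeasts, which can therefore dominate what remains despite excellent overall sensitivity.

She should redo the table from the bench worksheets, since a final Gram report may have been amended after a positive Wayson. With quality control samples removed, she needs three counts per organism group: G for those visible on the first Gram, W for those visible only on Wayson, and M for those visible on neither. Candida albicans deserves its own row. The rescue rate is W/(W+M), and the double-miss rate is M/(G+W+M). Dividing each M by the total M gives the ranking she wants.

Meanwhile, the guide should say that most such bottles grow nothing, that about half of any growth may be yeast, and that clear smears do not exclude candidemia. The yeast figure has only single-centre support, so her own table should replace it, with more years added if the order is uncertain.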